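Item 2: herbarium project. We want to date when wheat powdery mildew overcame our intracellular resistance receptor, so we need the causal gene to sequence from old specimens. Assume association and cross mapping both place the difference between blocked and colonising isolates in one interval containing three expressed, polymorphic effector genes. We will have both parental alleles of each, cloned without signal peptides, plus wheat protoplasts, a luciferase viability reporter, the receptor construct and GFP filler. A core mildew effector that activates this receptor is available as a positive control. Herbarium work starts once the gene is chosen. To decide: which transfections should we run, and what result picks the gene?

Blocked and colonising isolates differ at the mapped interval, but mapping does not say which side carries the active allele. Blocked isolates could make an effector that the receptor recognises, or colonising isolates could make one that suppresses recognition.

The positive control bears on this. As a core effector, it is presumably present in colonising isolates too, and it activates the receptor. Those isolates therefore seem to grow despite carrying a trigger, which makes suppression a serious possibility. A protoplast given only the receptor and one candidate differs from an infected cell in lacking that trigger. A suppressor would have nothing to suppress, and both its alleles would look like GFP. Direct recognition remains possible, since the core effector might activate the receptor only when overexpressed, so the transfections must accommodate both mechanisms.

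Other differences between wells are easier to handle. GFP filler equalises total DNA and keeps receptor, trigger and reporter doses constant. A candidate might change luciferase output by itself, but wells without the receptor would reveal that. Omitting signal peptides is appropriate because the receptor is intracellular.

Each of the six alleles should therefore be run with luciferase in three settings: alone, with the receptor, and with the receptor plus the core effector. The references are GFP alone, receptor alone, core effector alone, and receptor plus core effector, all repeated across independent protoplast preparations. The core effector should be used at a dose giving clear but submaximal death, so that partial protection is visible.

A gene is picked as the recognised effector if its allele from the blocked parent lowers luminescence in a receptor-dependent way and its other allele does so much less. A gene is picked as the suppressor if its allele from the colonising parent restores luminescence in the presence of receptor and core effector and its other allele does so much less. Equal activity of both alleles picks nothing, because the isolates might differ in expression instead. The gene showing either allele-specific pattern goes forward to the herbarium.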